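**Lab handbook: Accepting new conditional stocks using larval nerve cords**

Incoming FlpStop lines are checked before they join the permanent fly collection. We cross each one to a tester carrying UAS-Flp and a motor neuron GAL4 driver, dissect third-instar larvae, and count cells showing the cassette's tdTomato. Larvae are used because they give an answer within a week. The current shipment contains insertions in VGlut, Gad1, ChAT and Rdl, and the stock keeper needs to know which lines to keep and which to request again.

Never reject a line on this cross alone. Although the reporter has its own UAS, it can be entirely dark in cells that do not use the surrounding gene, so a single tester can make good stocks look faulty.

1. **Establish which host genes the tester's cells express.** Use transmitter identity, transcript data or staining. These motor neurons are glutamatergic. Look up Rdl separately, because a neuron's receptors do not follow from the transmitter it releases.
2. **Predict each cross in advance.** VGlut should label well, while Gad1 and ChAT may label few cells or none. Working pairings in adults reach roughly 70–95%, which is only a guide for larvae.
3. **Include an independent UAS-GFP.** It reveals the driver's cells even when red is absent. For each cord, calculate double-positive cells divided by GFP-positive cells. Record this as a lower bound on inversion, since an inverted cassette may be unlit.
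4. **Cross every predicted or observed dark line to nSyb-GAL4 with UAS-Flp.** Have these stocks ready when the shipment arrives. The broad driver reaches neurons that do use the host gene. Expect a pattern characteristic of each locus, rather than uniform red.
5. **Run the tester alongside with an allele known to label its cells.** This checks the driver, Flp and staining together.
6. **Decide from both controls.** If both label, keep the line and log the motor neuron zero as a real result. If the broad cross is also dark, investigate the stock or cross. If the known allele fails, investigate the tester or staining.
7. **Use orientation-specific PCR on sorted cells if inversion itself matters.** Imaging cannot separate a repressed reporter from an unflipped cassette.

Silencing is the proposed explanation, and it rests on limited evidence from adult neurons, so let the controls overrule your predictions. Some unexpressed loci may still allow labelling, so never cite red signal as proof of host-gene expression.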